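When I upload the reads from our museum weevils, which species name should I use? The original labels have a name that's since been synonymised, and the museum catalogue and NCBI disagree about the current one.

Submit under the name NCBI Taxonomy currently uses, provided it refers to the same species, because the organism field has to resolve to its taxonomy ID. Search the label and catalogue names there first, as both may already point to that record.

In each BioSample, add the verbatim label name and the museum's name as custom attributes, and fill in specimen_voucher with the institution code, collection code and catalogue number. That keeps the reads traceable through any renaming.

If a recent revision shows NCBI is out of date, email its taxonomy staff the citation, and your records will follow any update to that taxon's name. If the disagreement reflects a split, ask the curator which species your specimens belong to before submitting.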